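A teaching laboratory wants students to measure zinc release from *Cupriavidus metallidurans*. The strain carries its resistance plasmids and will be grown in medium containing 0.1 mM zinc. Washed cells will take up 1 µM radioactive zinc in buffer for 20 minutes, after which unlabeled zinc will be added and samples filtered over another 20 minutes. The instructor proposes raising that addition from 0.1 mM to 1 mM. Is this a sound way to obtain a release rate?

Yes, and the reasoning starts with what a filter count contains. It records the tracer associated with the cells, so its change over time is tracer gained minus tracer lost. Unlabeled zinc competes with tracer for entry, allowing the loss to show as a falling curve. The chase must therefore greatly exceed the tracer, and both proposed doses do, by a hundredfold and a thousandfold.

The chase also exposes the cells to zinc that the counter cannot see, so the dose has to suit the strain. In zinc-replete *C. metallidurans* without its resistance plasmids, 1 mM in buffer gives an initial net efflux roughly 40% below that at 0.1 mM, probably through overload. For those cells, 0.1 mM is the right choice.

The class, however, will use cells that have their plasmids and were grown in 0.1 mM zinc. The resistant strain shows no such slowdown. After this growth treatment, it gives detectable efflux with a 1 mM chase and none detectable with 0.1 mM. Keeping the smaller addition would leave the students without a decline to measure.

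The procedure can therefore run as proposed.

1. Grow the plasmid-carrying strain in 0.1 mM zinc, wash it, and resuspend it in assay buffer.
2. Load the cells with 1 µM radioactive zinc for 20 minutes.
3. Filter a sample to establish the starting count, and immediately add unlabeled zinc to 1 mM in the remaining suspension.
4. Filter equal volumes at intervals for 20 minutes, washing and counting each in the same way.
5. Subtract background and divide each count by the starting count to obtain the fraction retained.
6. Plot that fraction against time and take the initial downward slope.

That slope is the net fractional rate of tracer loss under a 1 mM chase, and students should record it with the dose. The instructor should go ahead with 1 mM.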